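A water laboratory has to confirm that its colonies really are Legionella pneumophila. It checks that they need cysteine and clump antibody-coated beads. For reasons still unknown, some true isolates do neither, so contamination is underreported.

Now think of someone designing a prime-editing experiment, who wants a guide that nicks only edited DNA. Her software searches beside Cas9's usual motif, NGG, and skips NAG, which sometimes works. Both have made the textbook example an entry requirement, and lose whatever departs from it.

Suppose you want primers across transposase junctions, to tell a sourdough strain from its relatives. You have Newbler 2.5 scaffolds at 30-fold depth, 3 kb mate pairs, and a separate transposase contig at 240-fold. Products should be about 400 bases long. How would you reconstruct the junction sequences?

Your textbook example is two contigs agreeing right to their ends. Your odd isolate, your NAG guide, is that transposase: roughly eight copies in one contig, often with a tip from a single locus. Insist on perfect ends and you can lose most of your junctions.

But here, loosening the rule is only half the job, because a primer placed on that tip would belong somewhere else in the genome. So search with the last 1,000 bases of each flank, and take correctly oriented local overlaps above 95% identity that continue into the gap. Cut away the repeat's disagreeing tip, keep the unique flank, and merge the overlap once. Design your primers on that trimmed sequence.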